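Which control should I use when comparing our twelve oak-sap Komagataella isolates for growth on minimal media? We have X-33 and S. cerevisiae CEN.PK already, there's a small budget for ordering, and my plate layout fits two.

I'd spend the budget on this pair, starting with the first if you can only afford one:

1. Komagataella phaffii CBS 7435 (NRRL Y-11430 is the same strain) is your positive control and link to the lab literature. It is the unmutagenized ancestor of X-33.
2. CBS 704, the K. pastoris type strain, is a natural isolate from tree exudate, which makes it a fair comparison for oak-sap strains.

X-33 is sold as wild type, but it has a partly defective His4 enzyme and grows more slowly without histidine, so it could make your isolates look unusually good on minimal medium. Adding histidine wouldn't make it a true wild baseline, since it carries over 70 other mutations from its mutagenized parent, GS115.

If your isolates turn out to be mostly K. phaffii, CBS 7435 alone will do. Sequencing ITS and D1/D2 before ordering would help settle that. I'd leave CEN.PK out, since its fermentative metabolism and different vitamin needs make differences hard to interpret.

Include biotin in the medium (0.4 mg/L is usual), wash the precultures to remove carried-over nutrients, and start everything at the same OD, around 0.05. Run three independent plates with positions shuffled, so that edge evaporation doesn't pass for a strain difference.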